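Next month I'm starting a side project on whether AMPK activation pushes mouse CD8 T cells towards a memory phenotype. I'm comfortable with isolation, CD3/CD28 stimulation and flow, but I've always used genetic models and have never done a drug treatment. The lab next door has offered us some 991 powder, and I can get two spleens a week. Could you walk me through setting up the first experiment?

Start with a dose-finding experiment, adding 991 after activation so you don't confuse impaired priming with memory differentiation.

1. Dissolve the powder at 10 mM in DMSO, checking the molecular weight on the vial, and freeze single-use aliquots at minus 20°C.
2. Activate naive CD8 cells for 48 hours as usual, keeping each spleen separate.
3. Replate at about 0.5 million per mL in IL-2 with vehicle or 0.3, 1, 3 and 10 µM 991, all at 0.1% DMSO. Predilute in warm medium. Include IL-15 at 10 to 20 ng/mL instead of IL-2 as a memory control.
4. After an hour, lyse spare cells and blot pACC Ser79. Work quickly, since handling activates AMPK. Serum binding reduces potency, so keep one serum lot and try 20 to 30 µM with matched vehicle if nothing moves.
5. Split to equal density every day or two, replacing drug and cytokine.
6. On day 6 or 7, stain for CD62L, CD44, CD127, CD25 and TCF1, with viability and absolute counts. Track division in parallel wells, because slower growth alone can look like memory.

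Take forward the lowest dose that clearly raises pACC without killing cells, and repeat across four to six mice. If only the top doses shift the phenotype, check oxygen consumption, since some direct activators impair mitochondria at high concentrations even in viable cells, though 991 may not. If the phenotype holds, test dependence with Prkaa1 deletion and function by restimulation or adoptive transfer.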